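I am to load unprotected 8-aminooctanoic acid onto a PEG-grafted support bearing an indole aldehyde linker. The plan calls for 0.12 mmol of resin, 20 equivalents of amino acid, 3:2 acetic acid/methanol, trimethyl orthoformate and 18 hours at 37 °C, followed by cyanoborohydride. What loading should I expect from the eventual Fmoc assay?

The acid will protonate most of the amine, but with twenty equivalents continually replenishing the free form, I can leave that worry aside. What holds my attention is that the water scavenger is itself an electrophile. Such helpers are not always selective, and any reaction with the intended partners competes with the coupling. Orthoformate might take up my amine or turn the linker into its acetal. I would then see low loading and probably blame the PEG support.

On ordinary indole aldehyde resin, direct loading from this acidic solvent works about three times as well with plenty of 3 Å sieves as with orthoformate, for reasons not established. I therefore suspect a shortfall, though I cannot put a number on it for this support.

I will run the plan beside a second tube containing 5 g of sieve beads instead of orthoformate, with 5 mL of dry methanol and the amino acid predissolved in 7.5 mL of acetic acid. I will decant the resin from the sieves before reducing, vent both reductions in the hood because of hydrogen and HCN, and let the Fmoc loadings of the washed, dried resins decide.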